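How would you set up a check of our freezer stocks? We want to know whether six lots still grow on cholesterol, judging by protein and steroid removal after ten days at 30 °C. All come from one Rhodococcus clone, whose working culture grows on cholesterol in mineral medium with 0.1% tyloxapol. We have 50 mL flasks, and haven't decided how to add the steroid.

Putting several cultures through one procedure can handicap those whose needs it misses. Neuroscientists see this when one rule for choosing time points flatters recorded neurons, while another flatters simulated ones. With steroids, a single carrier can make a capable bacterium look inactive, since different strain–steroid pairs need different carriers.

That requires a pair whose needs differ or are unknown, however. You have one clone, one steroid and a delivery already known to work. A lot that failed under it would be just what you want to detect.

Use 0.5–1 mM cholesterol with 0.1% tyloxapol throughout. Run the working culture alongside, with the ordinary steroid-free and uninoculated controls, and pass the lots that show net growth and removal.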